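When can an unwanted activity be counted as gone? Mouse cells immortalised with the protein large T supposedly lack a working p53, a regulator of damage responses. Yet sustained DNA damage turns on its target genes, probably because p53 is merely restrained.

Likewise, an enzyme that interconverts sugars can be filtered from a mixture and still act there, probably because traces slip through. A second enzyme then seems to consume sugars that it never accepts. Both errors come from trusting a suppression step unmeasured.

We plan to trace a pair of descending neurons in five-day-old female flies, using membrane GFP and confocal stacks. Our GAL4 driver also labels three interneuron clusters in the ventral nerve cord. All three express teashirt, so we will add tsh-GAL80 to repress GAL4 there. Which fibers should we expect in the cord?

This plan also presumes that inhibition is total, although a small remainder can give a large signal. GAL80 corresponds to large T or the filter, and surviving interneuron branches would inflate the descending arbor.

GAL80 can fail in entire groups expressing its namesake gene: with Clk206-GAL4, cry-GAL80 leaves s-LNv and DN1a clock neurons labeled. Your combination may behave differently, so check it.

1. List all three clusters as candidates.
2. Inventory labeled somata in counterstained cords, dropping only clusters that lack GFP.
3. Account for survivors by their known anatomy, leaving inseparable overlaps unassigned.
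4. Confirm the remaining branches with an independent, narrower driver.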